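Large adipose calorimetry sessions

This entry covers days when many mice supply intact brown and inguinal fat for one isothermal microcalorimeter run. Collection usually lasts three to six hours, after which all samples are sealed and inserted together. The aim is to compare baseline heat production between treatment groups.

1. Have high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin ready at 37 °C, so tissue can enter it immediately.
2. Keep explants there for six hours at most. Their baseline stays near fresh levels, making cooling needless. Ice lowers it, and brown fat in iced BIOPS preservation buffer can lose about half despite rewarming. Room temperature is untested.
3. Rotate through the groups during dissection, so waiting time cannot mimic a treatment effect.
4. Weigh each piece and top up to 200 µL with assay DMEM, counting 1 mg as 1 µL, to keep oxygen availability comparable.
5. Seal and allow about 45 minutes for the signal to settle. Subtract medium-only blanks and compare heat per gram over the same early window, because cumulative heat can plateau later.
6. Include tissue cut just before loading, and calculate each depot's held-to-fresh basal ratio with a confidence interval. The evidence is too slight to exclude small losses. An agonist cannot replace this control, because chilled brown fat reaches normal stimulated output from a lowered baseline.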